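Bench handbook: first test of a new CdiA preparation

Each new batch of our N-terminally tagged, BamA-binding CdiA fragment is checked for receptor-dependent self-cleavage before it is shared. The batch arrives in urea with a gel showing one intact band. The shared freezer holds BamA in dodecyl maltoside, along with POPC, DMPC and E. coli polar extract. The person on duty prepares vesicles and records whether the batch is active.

1. Take the DMPC, because cleavage needs saturated C10–C14 phosphatidylcholine and is best at C14. POPC or extract would make a good batch look dead.
2. Disregard BamA's folding activity in extract, because CdiA seems to insert itself after docking.
3. Make vesicles with and without BamA, so that background is measured directly.
4. Incubate four hours at 25 °C, holding steady because DMPC melts just below this.
5. Blot and calculate cleaved/(cleaved + uncleaved). An active batch should be mostly cleaved with BamA and only about a tenth cleaved without it.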